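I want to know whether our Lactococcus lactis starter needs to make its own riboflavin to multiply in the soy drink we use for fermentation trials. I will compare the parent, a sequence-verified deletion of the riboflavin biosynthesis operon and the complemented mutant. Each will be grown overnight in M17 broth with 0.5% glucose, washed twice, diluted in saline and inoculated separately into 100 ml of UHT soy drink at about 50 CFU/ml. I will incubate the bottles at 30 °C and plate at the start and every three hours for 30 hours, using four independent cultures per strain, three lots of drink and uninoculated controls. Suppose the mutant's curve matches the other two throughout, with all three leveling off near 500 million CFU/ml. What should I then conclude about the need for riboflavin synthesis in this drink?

Going from 50 to 500 million CFU/ml is a ten-million-fold increase, or about 23 doublings. That largely settles my main worry, which is riboflavin brought in from M17. Two washes and the large dilution leave a negligible amount outside the cells, and flavins stored inside are halved at every division. Even a hundredfold surplus would cover only six or seven doublings, after which the mutant should fall behind.

Could the mutant be getting help? Each strain has its own bottle, so the parent cannot feed it. The drink is UHT treated, and clean uninoculated controls would make resident organisms a very unlikely source of either vitamin or colonies. A verified operon deletion cannot simply revert. A rare suppressor is unlikely to be among the roughly 5,000 founding cells, and one arising later would show up as a delay, which would hardly give matching curves in four independent cultures.

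An endpoint alone could hide slower growth followed by catching up, but plating every three hours covers the rise as well as the plateau. I could still miss a small fitness cost, though that would not amount to a requirement. Three lots make one unusually rich batch a poor explanation. I also have not shown that the parent makes much riboflavin in this drink, since it may repress the operon when the vitamin is available, but the answer does not depend on that. A strain without the pathway grows either way.

The result would make physiological sense too. Soybeans contain riboflavin, and L. lactis has a transporter for it, so uptake from the drink is the expected explanation, although these curves do not measure it directly.

I would conclude, with high confidence, that this starter does not need to make its own riboflavin to multiply to its usual density in this soy drink at 30 °C. The drink evidently supplies enough usable flavin in all three lots. I will run the experiment as planned.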